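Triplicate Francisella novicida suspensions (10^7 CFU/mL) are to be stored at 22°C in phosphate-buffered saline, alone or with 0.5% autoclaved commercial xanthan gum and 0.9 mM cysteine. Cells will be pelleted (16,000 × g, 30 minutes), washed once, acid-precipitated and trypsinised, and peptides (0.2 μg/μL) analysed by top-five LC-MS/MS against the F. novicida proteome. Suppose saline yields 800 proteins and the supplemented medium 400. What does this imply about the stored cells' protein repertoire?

The starting material is very small. At roughly 0.05 to 0.1 picograms of protein per cell, 10^7 cells supply about 0.5 to 1 microgram per millilitre. The supplemented medium also contains 5 milligrams of xanthan per millilitre. Commercial xanthan is a fermentation product carrying residual protein from Xanthomonas and its growth medium. At a rough 1% protein content, that adds 50 micrograms per millilitre, far more than the cells provide. Autoclaving denatures this protein without removing it.

Centrifugation is the next branch point. Saline cells should sediment readily, whereas viscous xanthan slows these small cells, so some may leave with the supernatant. Meanwhile, insoluble gum debris and hydrated polymer can collect in the pellet. One wash will remove much soluble material but little that sediments with the cells. Carryover of only about 1 to 2% of the gum protein would rival the entire Francisella contribution, and that is quite plausible.

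Acid precipitation then collects both sources of protein, and trypsin digests both, with residual polymer possibly reducing recovery. Adjusting to 0.2 μg/μL equalises total peptide, so the supplemented sample can contain much less Francisella peptide. Top-five acquisition spends its scans on the strongest ions, whatever their origin, and misses weaker bacterial peptides. Finally, a search against F. novicida alone leaves most foreign spectra unassigned, hiding the contamination. Real changes during storage are possible, but these losses could readily halve identifications without any change inside the cells.

The fall from 800 to 400 therefore does not demonstrate a smaller protein repertoire, and most likely reflects gum-derived background and poorer cell recovery. The useful checks are a cell-free medium blank, a new search including Xanthomonas and likely feedstock proteins, and a control in which saline-stored cells receive the supplements immediately before harvest. If that control also gives about 400 proteins, sample processing explains the difference. Biological comparison requires matched matrices and comparable Francisella peptide loads.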